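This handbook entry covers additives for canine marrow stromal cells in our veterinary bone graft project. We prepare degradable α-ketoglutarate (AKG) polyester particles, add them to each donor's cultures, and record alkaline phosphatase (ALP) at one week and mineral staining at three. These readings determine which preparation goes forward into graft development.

Each reading reflects both monomers, because hydrolysis frees one diol per AKG, potentially inside cells that have swallowed particles.

1. Select the diol for cell tolerance, starting with 1,8-octanediol. This choice matters most. Although 1,10-decanediol promises slower release, its particles suppress osteoblast differentiation and aggravate macrophage inflammation, while octanediol particles encourage differentiation.
2. Stir equal masses of AKG and octanediol, without catalyst, for 36 hours under vacuum at 120 °C. Their molar masses nearly match, so this is equimolar.
3. Precipitate from dichloromethane into methanol to purify the polymer.
4. Probe-sonicate 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol for two minutes, because smaller particles work at lower doses. Evaporate the solvent and wash.
5. Titrate both particles and free diol, since a tolerated diol concentration does not guarantee harmless particles.
6. Advance a batch only if ALP and mineral exceed untreated, diol-only and size-matched PLGA controls. Check macrophage cytokines with and without lipopolysaccharide too. The evidence is limited, and dog cells may rank the diols differently.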